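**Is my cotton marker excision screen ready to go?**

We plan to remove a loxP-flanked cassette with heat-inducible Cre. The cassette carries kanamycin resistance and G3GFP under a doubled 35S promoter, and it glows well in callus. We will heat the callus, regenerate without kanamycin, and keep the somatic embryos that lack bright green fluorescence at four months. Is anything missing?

**Best answer**

You are establishing a signal in one kind of tissue and interpreting its absence in another. That works only if the signal would otherwise have survived the transition. Some reporters dim as cells differentiate, so development alone can imitate the event being scored.

In your screen, an embryo that retains the cassette could look like one that has lost it. You would overestimate excision and spend months raising plants that aren't marker-free.

G3GFP is known to behave this way in cotton. It is strong in callus but pale in four-month embryos, whereas sfGFP and Clover remain strong with the same vector and promoter. Nobody knows why, and the evidence comes from one cultivar, but doubled 35S can clearly drive a good signal at that stage.

Put sfGFP or Clover in the cassette before starting. Regenerate unheated portions of several independent lines too, and image them beside heated embryos of the same stage, with fixed settings and empty-vector background subtracted. The unheated embryos should stay bright. Then confirm by PCR that each dark embryo you keep has really lost the cassette.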